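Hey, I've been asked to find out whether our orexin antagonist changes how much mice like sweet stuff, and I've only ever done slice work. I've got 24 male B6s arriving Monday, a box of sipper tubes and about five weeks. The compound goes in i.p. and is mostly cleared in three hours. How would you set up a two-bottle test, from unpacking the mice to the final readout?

I'd run a two-hour sucrose versus water test as a crossover, with every mouse getting vehicle and each dose. Check that your protocol covers single housing and daily injections.

In week one, let them settle on a reversed light cycle, and leak-test the sippers. In week two, house them singly with nesting material, handle daily and offer two water bottles, then 48 hours of 1% sucrose versus water.

In week three, run daily two-hour sessions starting about an hour after lights off, without prior food or water deprivation. Alternate sides, weigh bottles to 0.01 g and subtract losses from two identically handled empty cages. Aim for stable intake and roughly 75 to 90% preference, moving to 2% if they drink too little.

After three or four stable sessions, inject vehicle (10 mL/kg) before every daily session through week four. Even in handled mice, unfamiliar injections can raise water intake and so lower preference. That is less certain with dilute sucrose, so watch your own water volumes, and start dosing once they are in the uninjected range for about three days running.

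In week five, give vehicle and three doses in a Latin square, blinded, 15 to 30 minutes before testing and at least 48 hours apart, continuing vehicle sessions on the days between. Keep each mouse's sucrose side fixed across these tests, balanced across mice.

Report sucrose intake, water intake and preference (sucrose over total), analysed with repeated measures. Lower preference from extra water alone doesn't show reduced liking. Film the sessions, because orexin antagonists cause sleepiness, which can look like lost interest. If you find an effect, saccharin tests whether calories matter, and lickometer burst size gets closer to liking itself.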